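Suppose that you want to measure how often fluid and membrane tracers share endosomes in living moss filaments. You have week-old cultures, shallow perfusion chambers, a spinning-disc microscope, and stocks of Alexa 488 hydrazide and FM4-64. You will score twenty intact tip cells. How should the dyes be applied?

Both reagents have an outer layer to cross, and poor penetration can pass for a negative result. In sputum RNA preparations, for example, bacterial DNA escapes removal, probably because unbroken bacteria shelter it.

The moss wall might admit one dye ahead of the other. Endosomes formed in between would carry one label, falsely suggesting separate routes.

Brief warm labelling understates overlap in the alga Chara, probably for this reason, so borrow its remedy of loading while cold arrests uptake. Start with 2 mM Alexa and 10 µM FM4-64 together on prechilled cells for 45 minutes on ice. Wash cold, then allow about 40 minutes at room temperature. The effect is only suspected in moss, so verify that cells recover, compare warm loading at an equal chase time, and extend the cold incubation until overlap levels off.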